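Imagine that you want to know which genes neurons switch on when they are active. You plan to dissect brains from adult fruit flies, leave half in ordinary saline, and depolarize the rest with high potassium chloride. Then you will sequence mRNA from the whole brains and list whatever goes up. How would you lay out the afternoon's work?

Most people would borrow the one-hour harvest that works for optogenetic or thermogenetic firing, and with potassium that is too early. Your activity markers, hr38 and sr, will be up only about twofold, and your list will be mostly stress genes. Another half hour gives you nearly triple the genes, with bigger changes. The markers will still respond less than they do when light or heat fires neurons in a living fly, so set your expectations accordingly. Then set your timer for 90 minutes, and collect both dishes together.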